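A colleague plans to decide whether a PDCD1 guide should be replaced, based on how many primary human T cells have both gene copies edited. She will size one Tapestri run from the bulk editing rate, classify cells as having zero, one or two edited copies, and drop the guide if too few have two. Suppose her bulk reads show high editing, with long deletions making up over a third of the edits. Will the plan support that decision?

A cell is scored as edited on both copies from the alleles that the assay recovers and calls. Missed alleles can put it in the wrong class, so her verdict on the guide depends on how its deletions are reported.

With one PDCD1 guide and amplicon design in primary human T cells, where long deletions are plentiful, Tapestri finds substantially fewer edited alleles than bulk, and deletions upward of about 40 bp are scarcer. If her site behaves similarly, she risks both an undersized run and the rejection of a useful guide. Adding cells would not remove the discrepancy.

She should first split one edited pool between the assays and compare indel-length histograms, each expressed over all alleles. Pending that, the bulk small-indel frequency gives her an uncalibrated budgeting figure. A single-cell deficit specific to long deletions, outside replicate scatter, marks the site as affected, and the pilot rate should then set the run size.

Because her classification needs those deletions counted, she should in that case try a redesigned amplicon and compare again to see whether it helps. My recommendation is to keep the guide while she runs the pilot.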